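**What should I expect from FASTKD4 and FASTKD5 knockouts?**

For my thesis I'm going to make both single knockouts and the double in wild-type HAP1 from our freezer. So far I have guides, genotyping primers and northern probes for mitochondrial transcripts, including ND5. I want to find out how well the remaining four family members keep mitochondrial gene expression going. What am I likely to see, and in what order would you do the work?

Measure all six FASTK members in that freezer stock before you edit anything. Your "remaining four" could be three, because HAP1 can have no detectable FASTKD2 mRNA or protein. Other labs' stocks express it, and nobody knows why they differ or how common each state is, so I can't predict yours. Genotyping the edits won't tell you either.

Use RT-PCR plus immunoblots of both total lysate and extracted mitochondria, with mtHSP70 to check loading. Run an expressing line alongside (143B works for FASTKD2), so that an empty lane is interpretable.

Should either target be absent, try an expressing stock or introduce the gene first. Should FASTKD2 be absent, try adding it back, or state that it's missing and discuss compensation only by the members you detect. Whether its absence would change your phenotypes is an open question.

Once you have clones, blot the family and related machinery again next to the parent. Levels can move either way. For instance, FASTKD5 knockouts can have less FASTKD3. The two might stabilize each other, but clonal variation could explain it too, so get an independent clone or a rescue before attributing a change to your edit.

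Next, compare both singles with the double, probing precursors as well as mature RNAs. That comparison is where combined and dominant effects show up.

Be prepared for RNA and protein synthesis to disagree. In this double knockout, ND5 synthesis can stay normal even when mature ND5 mRNA is almost undetectable. To measure translation, starve cells of methionine and cysteine for 20 min, treat with 100 μg/ml emetine for 5 min, and label with 200 μCi/ml 35S-methionine/cysteine mix for 1 h. You'll need access to radioactive work.

Spend this week on the parent, and start editing once you know which relatives your thesis can make claims about.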